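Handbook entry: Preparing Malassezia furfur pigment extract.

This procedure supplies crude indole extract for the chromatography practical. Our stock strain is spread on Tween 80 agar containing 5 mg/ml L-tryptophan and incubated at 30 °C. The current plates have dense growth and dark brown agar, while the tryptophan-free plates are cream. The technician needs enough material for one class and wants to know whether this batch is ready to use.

1. Check the dose and purpose. Tween 80 agar can make capable strains look weak when they are compared at 0.5 mg/ml tryptophan or less. This batch contains 5 mg/ml and is being grown for material, which is an accepted use of the medium.
2. Accept the browning as it stands. The cream controls show that it depends on tryptophan, so no second medium is needed.
3. Extract the colonies and agar as usual, because pigment is both retained and secreted.
4. Process a control plate alongside, so students can recognise background bands.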